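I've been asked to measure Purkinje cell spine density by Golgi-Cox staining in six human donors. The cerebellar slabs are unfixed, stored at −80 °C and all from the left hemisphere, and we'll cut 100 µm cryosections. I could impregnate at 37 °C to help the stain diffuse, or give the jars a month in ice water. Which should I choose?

Either way, I'm assuming that immersion ends the specimen's own chemistry. But a treatment that looks final can leave components active, and then the readout includes whatever they did afterwards. I remember this with SpyCatcher and SpyTag, two protein partners that bond permanently. They can apparently go on joining in storage after being boiled in detergent, possibly because one refolds, so coupling reads high.

My leftover activity would be the tissue's digestive enzymes, probably at work well before the stain reaches the interior. Here the error runs downward: I'd report spine-poor neurons in donors who had no such thing.

So, ice water. Thawed human brain autolyses during warm impregnation, and at 37 °C I'd lose most stainable neurons and nearly all spines. I'll trim the barely thawed slabs to 3 mm, drop them into chilled solution and keep the bath dark and iced for 30 days, changing solution on days 1, 8, 15, 22 and 28. Visible dendrites will be somewhat shorter, and Purkinje spines lie mainly on fine distal branchlets, so I'll check that these have filled and count only well-filled segments at matched positions.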